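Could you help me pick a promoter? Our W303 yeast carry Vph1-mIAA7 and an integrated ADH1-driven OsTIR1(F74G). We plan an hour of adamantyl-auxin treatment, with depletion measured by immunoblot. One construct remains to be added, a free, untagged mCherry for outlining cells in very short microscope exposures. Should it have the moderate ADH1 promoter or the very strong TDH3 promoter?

Fluorescent bleed-through is the usual worry, but it can't affect depletion measured on a blot.

Putting the strongest promoter into a degron strain does resemble a known trap, in which supplying more of a working component gets less work done. With the auxin receptor, TDH3 can leave more target behind than ADH1 and cause more loss before treatment, possibly because excess receptor holds target and ubiquitin ligase apart on separate molecules.

That requires the receptor to be the protein in excess. Your new promoter drives mCherry, which takes no part in degradation and only has to be bright. Your receptor stays under ADH1, which is already sufficient.

Choose TDH3 for the mCherry, integrate it and image as usual. With 0.5 µM adamantyl-auxin, expect over 95% of Vph1 to disappear within your hour.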